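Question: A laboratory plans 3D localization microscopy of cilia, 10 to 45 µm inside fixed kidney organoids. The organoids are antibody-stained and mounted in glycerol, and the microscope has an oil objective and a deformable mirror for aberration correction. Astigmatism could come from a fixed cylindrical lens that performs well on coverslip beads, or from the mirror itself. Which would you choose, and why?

Model answer: One option fixes the strength of the height encoding, although the optical path varies from target to target. A shape cue that is ample at the surface can fade as uncorrected distortion accumulates, leaving different heights hard to distinguish.

In brain slices imaged this way, higher-order spherical aberration persists after correction and makes deep spots too round. Organoids should be suspected of the same, since the oil and mountant still differ in index. With the lens alone, deep cilia would probably appear compressed in z, and so less steeply inclined than they are.

Choose the mirror, because its astigmatism can be turned up with depth. Measure a reference curve of wx − wy against z at the coverslip. Simulate spots through the range to 45 µm, subtracting just the corrected modes, and list the amplitudes that keep this curve constant. These must be calculated for this microscope and medium. Apply the appropriate value after correction at each cilium. To test the transfer to organoids, step the stage by known amounts at the deepest site: after scaling for focal shift, the measured z shifts should agree.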